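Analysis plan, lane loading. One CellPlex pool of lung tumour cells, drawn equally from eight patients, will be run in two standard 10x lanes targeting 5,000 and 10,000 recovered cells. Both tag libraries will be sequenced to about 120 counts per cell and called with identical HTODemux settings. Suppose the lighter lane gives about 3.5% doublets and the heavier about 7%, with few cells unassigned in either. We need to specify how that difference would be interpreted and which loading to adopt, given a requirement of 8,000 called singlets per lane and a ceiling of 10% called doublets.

We will attribute such a difference to loading.

A higher doublet fraction can be an artefact when it accompanies deeper tag sequencing. In CellPlex-tagged lung tumour cells, HTODemux and GMM-Demux mislabel a growing share of singlets once depth exceeds an optimum. That circumstance calls for downsampling the reads and comparing with demux_tags or deMULTIplex2, which are safer than hashedDrops or hashSolo, then checking any replacement for missed doublets and unassigned cells. Our lanes, however, have the same tag counts per cell. They differ in cell number, which changes how often two cells really share a droplet.

The analysis will proceed in the ordinary way.

1. We will tabulate recovered cells, tag counts per cell and patient shares for each lane as part of routine quality control.
2. We will estimate the total doublet rate, D, at 0.8% per 1,000 recovered cells. This gives 4% for the lighter lane and 8% for the heavier.
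3. Tags reveal only pairs from different patients, so we will multiply D by 1 − Σp², where p is each patient's share. Eight equal shares give a factor of 0.875, and expected fractions of 3.5% and 7%.
4. We will set the called fractions beside these estimates. Exact agreement is unnecessary, since true rates can run to more than twice the estimate. The supposed values match both the expected level and the expected doubling.
5. We will remove called doublets and unassigned barcodes and count what remains. That would be up to about 4,800 called singlets in the lighter lane and 9,300 in the heavier.

With depth held constant and the increase accounted for by cell number, this outcome would give no reason to change caller, thin the counts or buy further reads. Only the heavier lane would meet the singlet requirement, and it would stay under the doublet ceiling. We will in that case load for 10,000 cells and retain HTODemux at the planned depth.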